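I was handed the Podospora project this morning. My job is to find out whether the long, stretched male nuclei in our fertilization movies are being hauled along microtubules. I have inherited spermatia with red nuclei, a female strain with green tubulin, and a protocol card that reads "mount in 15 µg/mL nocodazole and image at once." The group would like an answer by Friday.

That works out to 50 µM, a yeast dose. Podospora bundles persist even at 175 µM, so nuclei might keep moving on surviving tracks and mislead me. I should expect to need about 350 µM. I will make a 33 mM stock, keeping DMSO near 1.1% in all mounts, and try roughly doubling doses from 30 to 350 µM on the green trichogynes. I will use the lowest that clears bundles by my first frame. Support for that number is slim and labs disagree, so I need to see the clearance myself.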